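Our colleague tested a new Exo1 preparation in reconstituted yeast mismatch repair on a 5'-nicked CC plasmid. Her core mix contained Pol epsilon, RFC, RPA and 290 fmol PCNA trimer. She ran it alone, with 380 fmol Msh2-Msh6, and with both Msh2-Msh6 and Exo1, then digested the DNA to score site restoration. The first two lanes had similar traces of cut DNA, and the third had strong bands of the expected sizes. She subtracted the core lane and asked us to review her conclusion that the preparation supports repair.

Subtracting the core lane assumes that background stays constant as proteins are added, which can fail with abundant Pol delta. That enzyme restores the site by strand displacement, and a slight excess of Msh2-Msh6 over PCNA nearly eliminates this signal, so subtraction understates repair. Her polymerase, however, is Pol epsilon, which does not displace strands. There is no displacement background for Msh2-Msh6 to suppress, and her two matching controls agree with that. The ordinary subtraction is appropriate, and her conclusion that the preparation supports repair can stand.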